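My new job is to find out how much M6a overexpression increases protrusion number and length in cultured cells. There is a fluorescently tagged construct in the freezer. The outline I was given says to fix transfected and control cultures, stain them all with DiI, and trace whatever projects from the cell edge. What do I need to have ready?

Above all, I need a different tracing channel. DiI-C18 leaves parts of M6a tubules unlabelled in fixed cells, so I could shrink the very effect I'm meant to measure. Phalloidin, filipin and cholera toxin B are poor replacements, as they also tend to miss the ends. The construct's own tag is the thing to follow.

That means my controls need a similar tag on a membrane protein that doesn't make tubules, with comparable expression and surface delivery. I can then count everything over 5 µm in both sets. If I confirm expression by antibody, I'll fix beforehand, since an M6a antibody can collapse living tubules.

I also need dishes in which I can relocate cells, because fixative itself sometimes costs protrusions. I'll photograph roughly 5–10 cells per group alive and again fixed, with exposure set for the thin structures. Should either group lose number or length beyond retracing error and normal frame-to-frame change, I'll image both live, quickly and gently. If they hold steady, I'll trace the tag in fixed cells and leave out the DiI.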